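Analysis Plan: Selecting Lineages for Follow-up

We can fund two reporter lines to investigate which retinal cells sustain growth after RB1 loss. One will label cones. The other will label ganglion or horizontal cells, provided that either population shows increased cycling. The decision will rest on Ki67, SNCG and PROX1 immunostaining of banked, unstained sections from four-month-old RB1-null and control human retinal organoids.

Dividing cone precursors can express SNCG and PROX1, so uncorrected counts could commit us to a lineage that is not proliferating. Every counting section will therefore combine a nuclear stain, Ki67, one neuronal marker and CRX, once we confirm that CRX labels tumor cells and spares control neurons. Only marker-positive cells that are individually CRX-negative in z-stacks will qualify as candidates. Selection will depend on Ki67-positive candidates divided by all candidates, after a VSX2 check for progenitors. Because this exclusion is unbenchmarked, we will also report double positives for each antibody and genotype.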